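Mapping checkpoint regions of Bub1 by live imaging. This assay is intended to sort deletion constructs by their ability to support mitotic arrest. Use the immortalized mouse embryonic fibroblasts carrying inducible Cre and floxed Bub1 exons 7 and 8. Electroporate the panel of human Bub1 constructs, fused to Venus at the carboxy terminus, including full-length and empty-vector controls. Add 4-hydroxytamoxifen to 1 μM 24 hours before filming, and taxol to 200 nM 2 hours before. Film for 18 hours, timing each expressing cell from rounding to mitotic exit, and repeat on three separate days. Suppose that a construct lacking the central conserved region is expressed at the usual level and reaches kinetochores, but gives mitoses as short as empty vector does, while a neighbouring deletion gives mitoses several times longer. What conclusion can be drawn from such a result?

Let's follow one cell. After tamoxifen arrives, Cre disrupts its Bub1 gene, and the existing protein declines over the following day. Taxol then disturbs its spindle, and when it rounds up, its kinetochores must keep generating a wait signal. If they can, it stays in mitosis for hours, and if they cannot, it soon exits.

We might worry that the cell still has enough mouse Bub1 to arrest, since a little goes a long way and we have allowed only 24 hours. But leftover protein would lengthen the empty-vector mitoses too. Those are short compared with the neighbouring deletion, so depletion is sufficient to reveal rescue. An occasional cell that escapes Cre would not erase a severalfold difference.

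We might also wonder whether a human protein carrying Venus can work with mouse partners. To explain the failure, that handicap would have to abolish rescue altogether. Yet the neighbouring deletion has the same species origin and tag, and it supports a much longer arrest. The full-length control provides a further benchmark. Our failing construct is also expressed normally and reaches kinetochores, which argues against gross misfolding or a delivery problem.

We can therefore conclude that the central conserved region is required for Bub1 to sustain taxol-induced arrest in these cells, at a step beyond its own kinetochore recruitment. The neighbouring region is dispensable for substantial arrest, and fully so if its timing matches full-length Bub1. The result does not show that the central region is sufficient or identify its binding partner.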